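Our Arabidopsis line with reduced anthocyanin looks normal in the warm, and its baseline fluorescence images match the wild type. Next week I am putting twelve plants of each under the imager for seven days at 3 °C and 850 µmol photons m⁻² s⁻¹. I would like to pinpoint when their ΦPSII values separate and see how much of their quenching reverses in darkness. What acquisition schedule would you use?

Most people would image every ten minutes to catch the separation and insert twenty-minute dark breaks to watch relaxation. Both choices can change the plants. In prolonged cold and bright light, taking saturating-pulse images more than once an hour can cause substantial inhibition, although the pulses barely alter the light budget. That would resemble the very injury you are looking for. Long daytime blackouts can also be stressful.

Accept hourly resolution instead. Obtain Fo and Fm before the lights come on, then F′ and Fm′ every 60 minutes, with ΦPSII = (Fm′ − F′)/Fm′. After each image, darken for just two minutes and pulse for Fm″. The rapidly reversible quenching is Fm/Fm′ − Fm/Fm″, and the remainder is Fm/Fm″ − 1.

Treat the hour as a starting point, because it comes from limited observation. Reserve equally chilled and illuminated plants of both lines for predawn imaging alone. Should the main set drop below them in daily Fv/Fm or in a single final ΦPSII reading, space the images further apart. Once you know roughly when the lines diverge, examine that window on fresh plants.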